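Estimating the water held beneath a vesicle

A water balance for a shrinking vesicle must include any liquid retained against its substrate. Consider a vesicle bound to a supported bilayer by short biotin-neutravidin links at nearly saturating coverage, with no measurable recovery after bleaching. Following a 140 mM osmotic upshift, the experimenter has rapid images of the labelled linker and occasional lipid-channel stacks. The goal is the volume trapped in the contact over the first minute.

The estimate depends chiefly on recognising dark spots in the linker image as the footprints of water blisters. One might discard them as defects, reasoning that immobile protein would stay beneath any lifted membrane. However, a growing blister stretches bonds, producing a drive much stronger than diffusion, and they migrate intact into the surrounding contact.

First, segment spots that appear after the shock, and confirm that they lie under lipid domes. Search the margin with particular care. Crowding slows solute and water transport in the gap, giving small, closely spaced blisters around a mostly intact centre. A minimum-size filter or a cropped border could remove most of them.

Next, measure each footprint radius a and dome height h. For a roughly spherical cap, the volume is V = πh(3a² + h²)/6. Add these volumes, reporting bounds wherever heights are unresolved.

Finally, check that integrated linker fluorescence stays constant after background and bleaching corrections, since bond conservation has not been widely verified. Restrict the calculation to early frames, because blisters may bud and bonds may break over several to tens of minutes.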